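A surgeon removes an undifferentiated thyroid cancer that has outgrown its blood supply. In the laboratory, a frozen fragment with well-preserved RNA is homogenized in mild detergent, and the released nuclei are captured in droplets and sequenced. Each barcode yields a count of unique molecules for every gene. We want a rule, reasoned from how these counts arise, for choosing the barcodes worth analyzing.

Let a droplet hold N nuclear-encoded and M mitochondrial molecules, giving p = 100M/(M + N). Clean nuclei have M near zero, hence the usual 5% threshold. Poor isolation raises p, but so can death within the tumor. Thus p alone cannot identify the cause, and strict thresholds can eliminate entire malignant regions.

It follows that we should reject only extremes, provisionally p above 50, a value borrowed from limited experience. Cluster the remainder, and retain high-p populations with recognizable lineages when evidence independent of isolation, such as cleaved caspase-3 staining, supports death in place.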